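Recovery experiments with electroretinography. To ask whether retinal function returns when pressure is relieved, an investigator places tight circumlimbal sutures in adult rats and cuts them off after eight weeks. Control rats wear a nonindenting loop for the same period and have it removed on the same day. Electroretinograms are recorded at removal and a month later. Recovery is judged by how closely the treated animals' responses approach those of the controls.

Eight weeks is long enough for a control loop to injure the retina. Thread lying flush can admit forceps and give normal initial pressures, yet produce hypertension by weeks three to five, even in mature eyes. Matching such controls would not demonstrate full recovery.

Leave control loops slack enough to show clear spaces above the conjunctiva after knotting, and retie any that sit flush. Take weekly awake pressures at a consistent time. Decide in advance which controls count, for example those with at least 80% of readings under 20 mmHg, and examine each for upward drift.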